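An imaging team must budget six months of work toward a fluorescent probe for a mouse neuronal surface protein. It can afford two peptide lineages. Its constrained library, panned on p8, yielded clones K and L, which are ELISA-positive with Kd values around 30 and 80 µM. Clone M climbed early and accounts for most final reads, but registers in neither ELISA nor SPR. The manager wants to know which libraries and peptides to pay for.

A hasty budget would fund K and L, possibly excluding the best source of a probe before work begins.

**Question 1. Which two lineages deserve the money?**

Fund K and, provisionally, M. When the best hits are this weak, repeated selection with avidity can enrich a binder that both assays miss. M's early rise and dominance justify pursuing it, and today's affinity need not predict how far it can improve. Evidence for this choice is limited, so keep L in the freezer.

**Question 2. What should the first payment cover?**

It should cover tests of M that need no Kd. Titrate M phage to a readable signal and compete with peptide K. Inhibition suggests site overlap, although failure to inhibit allows binding elsewhere.

Next, put NNK at every non-cysteine position, one at a time, including loops never diversified. Pool, pan about twice and sequence. With starting frequency F0 and final frequency F1, score each rising amino acid as (F1−F0)/(1−F0) and each falling one as (F1−F0)/F0. Conserved positions may serve folding or binding, and preferences in untouched loops suggest contacts to develop. Include target-free panning, and withdraw funding if recovery and preferences are the same there.

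**Question 3. What should be ordered before dye labeling?**

First order separate p8 libraries that fully randomize each untouched loop while preserving the original binding loops. Going directly to monovalent p3 risks losing weak binders.

Then pay to move about ten improved clones to p3. From those above twice ELISA background, build libraries with promising secondary loops fully randomized and original loops softly randomized (70:10:10:10 mixtures, roughly 50% mutation per residue). Reserve money for further p8 work or another parent if none passes.

Finally, order several folded synthetic descendants for SPR. Matching ELISA signals can hide affinity differences well beyond tenfold, so SPR should determine which gets labeled.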